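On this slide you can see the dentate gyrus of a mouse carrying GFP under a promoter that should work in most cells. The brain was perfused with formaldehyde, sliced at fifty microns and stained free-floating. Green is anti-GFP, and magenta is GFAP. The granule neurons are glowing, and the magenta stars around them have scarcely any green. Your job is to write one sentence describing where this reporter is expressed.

If you wrote "mainly in neurons," what told you that you could detect it in astrocytes? The neurons only show that the stain works in neurons. Fixation probably conceals some of the sites the antibody binds. A bright cell can afford that, but a dim one with fine processes may vanish. Your negative control won't warn you, because it looks for false signal, and your problem is missing signal.

So you try to uncover those sites with heat. Make two sets of adjacent sections from each mouse, and put transgene-negative sections in both. Wash them. Leave one set unheated, and place the other in 0.1 molar Tris, pH 8.0, with 50 millimolar glycine, at 80 degrees Celsius for 15 minutes. Underline that, and note that it comes before blocking. Don't assume glycine on the bench does the same job. Let the sections cool, and rinse in 0.1 molar phosphate buffer.

From here, treat everything alike. Block in phosphate buffer with 0.4 percent Triton X-100 and 10 percent horse serum, for twelve hours at four degrees. Give them twelve more cold hours in that solution with rabbit anti-GFP and a NeuN or GFAP antibody from another species, starting at one to a thousand. You need the antibody because heat may dim GFP's own glow. Wash, leave in fluorescent secondaries at one to a thousand overnight at four degrees, wash again and mount.

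At the confocal, choose settings that catch faint astrocytes and leave them alone. Let each set's negative tissue define its threshold. Now ask, region by region, what fraction of marker-positive cells are also green. Did heating raise it, with negatives blank and the tissue and markers intact? Then heat from now on. If there's no gain, leave it out. The evidence here is sparse and qualitative, so I can't tell you how many astrocytes you would miss. Run the pairs, and then write your sentence.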